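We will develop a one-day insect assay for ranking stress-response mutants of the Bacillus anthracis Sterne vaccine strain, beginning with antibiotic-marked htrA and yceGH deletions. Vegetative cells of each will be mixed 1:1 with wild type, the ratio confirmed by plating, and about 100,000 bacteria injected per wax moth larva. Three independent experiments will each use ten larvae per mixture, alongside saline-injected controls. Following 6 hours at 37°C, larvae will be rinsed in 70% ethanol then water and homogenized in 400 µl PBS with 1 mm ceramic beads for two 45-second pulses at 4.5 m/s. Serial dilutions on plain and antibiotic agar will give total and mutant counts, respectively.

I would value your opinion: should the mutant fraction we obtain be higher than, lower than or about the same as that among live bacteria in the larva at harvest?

Bead homogenization breaks things according to their size and toughness. Ceramic beads of 1 mm are well suited to tearing apart larval tissue, but they are inefficient against bacteria about a micrometre wide with thick Gram-positive walls. Deliberate lysis of Bacillus usually calls for beads of around 0.1 mm and harder or longer beating. Two 45-second pulses at 4.5 m/s, cushioned by larval tissue, should release the bacteria with most of them still viable.

Since these are stress-response mutants, it is reasonable to ask whether processing could kill them preferentially and imitate a defect inside the larva. That would require both substantial killing and a marked difference between strains. As a rough illustration, losing 10% of wild type and twice that proportion of mutant would move a 50% mutant fraction only to 47%, which is within ordinary plating scatter. Sensitivity to heat, oxidants or antimicrobial peptides also does not by itself imply mechanical fragility, and any warming during these pulses is brief. Both strains share the same tube, so general losses cancel, while the ethanol rinse touches only the outside of the larva.

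The mutant fraction you obtain should therefore be about the same as that among live bacteria at harvest. Calculate it as antibiotic-plate counts divided by plain-plate counts, take wild type by subtraction, and divide the output mutant-to-wild-type ratio by the plated input ratio to rank the mutants.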